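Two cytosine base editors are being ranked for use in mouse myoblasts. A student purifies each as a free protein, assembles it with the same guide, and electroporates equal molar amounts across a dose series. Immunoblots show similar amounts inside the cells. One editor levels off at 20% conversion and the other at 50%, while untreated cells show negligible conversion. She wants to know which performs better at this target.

A hasty ranking would mistake unequal supply for unequal performance if the cells had received different amounts of editor. Whether that can happen follows from how the dose arises.

With virus-like particles, the editor supplied is D = N × L, where N is particle number and L is average cargo. Matching N does not match D unless L also matches. When human cells make an editor fused to murine leukemia virus Gag, native Gag codons can restrict fusion production and lower L. That is when humanizing those codons deserves a test.

Here, the editors are purified free proteins. Their dose is D = C × V, where C is molar concentration and V is volume. No Gag translation enters this expression. The student has matched D directly, and her blots support comparable entry.

The usual analysis therefore holds. At each dose, calculate E = converted reads / total reads, subtract the untreated background, and compare replicate means with their uncertainty. At the plateau, 0.50 / 0.20 = 2.5. Provided replicates agree, she should choose the second editor for this target under these conditions.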